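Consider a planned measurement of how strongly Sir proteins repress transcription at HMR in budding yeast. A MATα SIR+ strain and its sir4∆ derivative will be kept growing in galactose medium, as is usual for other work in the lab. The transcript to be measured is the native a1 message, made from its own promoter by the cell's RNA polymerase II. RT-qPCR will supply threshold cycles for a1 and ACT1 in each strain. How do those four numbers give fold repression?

Harvest both strains from ordinary steady-state cultures, in the same medium and at the same density, so that silencing is the only intended difference between them.

Growth in galactose is a problem when the sugar induces abundant T7 polymerase to probe HMR. In that assay, repression is about 200-fold two hours after induction and only about 2.5-fold in continuous culture, for unknown reasons, so cells are grown in raffinose and sampled soon after galactose is added. Here, a1 is transcribed from its own promoter by the cell's own machinery. No probe is induced, and the native gene's strong repression, roughly a thousandfold, shows at steady state.

The calculation follows from how the signal arises.

1. Extract total RNA, remove genomic DNA, and make cDNA with random primers. Include reactions without reverse transcriptase, because stray DNA can swamp a scarce transcript. In these MATα strains, HMR is the only source of a1.
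2. Check that both primer pairs roughly double their product each cycle. The starting amount is then proportional to 2^(−Ct), where Ct is the threshold cycle.
3. Both measurements from a sample scale with the amount of RNA put in, so dividing by ACT1 cancels that factor. With ΔCt = Ct(a1) − Ct(ACT1), normalized expression is proportional to 2^(−ΔCt).
4. Divide sir4∆ expression by SIR+ expression. The proportionality constant cancels, leaving fold repression = 2^[ΔCt(SIR+) − ΔCt(sir4∆)]. A difference of ten cycles corresponds to about a thousandfold.
5. If a1 is undetectable in the SIR+ strain, substitute the assay's detection limit and report the result as a lower bound.

Nothing in this derivation involves a time since induction, and a switch from raffinose would add nothing to the answer. Grow the cultures as planned and report the steady-state ratio.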